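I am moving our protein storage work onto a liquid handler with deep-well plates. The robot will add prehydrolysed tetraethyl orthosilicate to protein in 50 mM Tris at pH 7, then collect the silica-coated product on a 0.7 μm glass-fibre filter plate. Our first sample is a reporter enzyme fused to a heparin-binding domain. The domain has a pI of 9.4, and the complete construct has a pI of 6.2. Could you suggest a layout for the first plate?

Use that plate to choose the buffer, with 50 mM glycine at pH 7.4 as your leading candidate. A construct with an overall pI of 6.2 can give essentially no filterable powder in Tris, despite its basic domain. Particles can stay small enough to pass straight through your filter plate.

1. Exchange portions into glycine without Tris or additives, your current Tris, and Tris with 20 mM calcium chloride as a fallback. Skip magnesium, which can add precipitate while leaving most protein uncaptured.
2. Dispense 1 mL per well at 1 mg/mL, alongside protein-free blanks.
3. Add the silica precursor at 1:50 and leave for one hour. Monitor the pH, since glycine barely buffers here.
4. Transfer to tubes, spin at 14,500 × g and wash with water.
5. Assay both liquids and calculate capture as 1 − (protein mass in supernatant and wash)/(input mass).

Glycine can capture nearly everything, but the evidence covers very few proteins, so let your plate decide. Program the robot with the winner and assay its filtrate to confirm retention.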